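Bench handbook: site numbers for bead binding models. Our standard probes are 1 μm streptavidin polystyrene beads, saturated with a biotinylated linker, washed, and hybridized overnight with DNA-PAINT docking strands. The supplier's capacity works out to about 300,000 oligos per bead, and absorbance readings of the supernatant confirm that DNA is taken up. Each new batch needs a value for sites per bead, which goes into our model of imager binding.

Each reachable site produces events at about k_on × c, where c is imager concentration, while hidden strands produce none. Expect hundreds of sites, roughly a thousandth of capacity. Absorbance cannot reveal this shortfall, which is unexplained and documented for only one product.

1. Use inclined (HILO) illumination and an astigmatic lens, because TIRF sees only the underside.
2. Record 100 ms frames for t = 30 minutes at 500 pM, diluting if spots overlap. With k_on = 10⁶ M⁻¹ s⁻¹, events per site, n = k_on × c × t, approach one.
3. Find beads by autofluorescence and isolate clouds with DBSCAN. Reject misshapen clouds and report the background-level fraction.
4. Merge consecutive-frame localizations, splitting those farther apart than the mean lateral uncertainty, so each event counts once.
5. Simulate event totals E for different site numbers N using your imager's rates, then invert for each bead. This corrects for missed and revisited sites. Expect N ≈ E/n.
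6. Confirm that half the movie and another concentration give the same N, and that noncomplementary beads stay nearly silent.
7. Report the distribution as origami-equivalent accessible sites. Model with the same origami on-rate, because the count depends on it.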